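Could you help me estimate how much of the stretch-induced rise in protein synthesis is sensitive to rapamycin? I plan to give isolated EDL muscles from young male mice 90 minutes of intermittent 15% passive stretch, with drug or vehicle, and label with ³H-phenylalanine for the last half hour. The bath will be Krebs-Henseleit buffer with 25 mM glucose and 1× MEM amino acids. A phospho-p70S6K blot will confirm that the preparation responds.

Change the bath to high-glucose DMEM first. In your buffer, stretch raises p70S6K phosphorylation without detectably raising synthesis, so the blot could look excellent while you have no measurable rise for rapamycin to block. In DMEM, both increase. Keep it at 37 °C under 95% O₂ and 5% CO₂, replacing it every 30 minutes. Measure incorporation in stretched and resting muscles under each treatment, and subtract resting from stretched. Once vehicle gives a clear increase, calculate the sensitive fraction as 1 − (increase with rapamycin ÷ increase with vehicle).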